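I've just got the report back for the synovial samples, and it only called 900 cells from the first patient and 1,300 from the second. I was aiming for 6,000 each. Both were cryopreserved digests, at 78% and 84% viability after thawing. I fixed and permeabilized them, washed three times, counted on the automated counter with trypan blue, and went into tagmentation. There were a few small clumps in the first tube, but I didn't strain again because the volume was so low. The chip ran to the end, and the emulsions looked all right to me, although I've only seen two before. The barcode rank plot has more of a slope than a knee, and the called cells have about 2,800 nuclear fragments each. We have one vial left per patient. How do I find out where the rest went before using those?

I suspect you loaded fewer cells than you thought, since your last count came before tagmentation. Permeabilized cells all take up trypan, and counters confuse them with synovial debris. The sloping plot also suggests weak cells are merging into background, so check the data first.

1. Ask the core for fragments versus TSS enrichment for all barcodes, plus the duplicate rate. Thousands of uncalled barcodes forming a distinct, TSS-enriched group suggest recoverable cells. Low enrichment suggests debris or dead-cell DNA.

2. If that group exists, adjust the cutoff, and sequence deeper if duplication is low. High duplication points to poor tagmentation or overfixation.

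3. Check the loading calculation. Recovering 6,000 usually takes about 10,000 entering the chip. Ask about emulsion volumes too, although clumps in one tube wouldn't explain both failures.

4. Rehearse on spare digest, or PBMCs if necessary, counting with a fluorescent DNA stain after thawing, each wash and mock tagmentation. Disagreement with trypan exposes miscounting, while falling totals locate the loss.

For wash losses, use low-bind tubes, 1% BSA and a swinging bucket at 500 g for five minutes, saving the supernatants. For debris, sort live cells before fixing. Strain while the volume is still large, then concentrate and recount. Once the rehearsal works, thaw one patient's vial at a time.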